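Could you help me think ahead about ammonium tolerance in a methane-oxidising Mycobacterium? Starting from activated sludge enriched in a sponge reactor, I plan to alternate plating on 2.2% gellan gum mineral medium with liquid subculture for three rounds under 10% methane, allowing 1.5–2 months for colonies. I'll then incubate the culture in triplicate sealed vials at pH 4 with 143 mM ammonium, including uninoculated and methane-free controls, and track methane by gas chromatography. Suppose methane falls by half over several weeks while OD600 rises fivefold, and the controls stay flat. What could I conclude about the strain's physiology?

My first question is whose activity I would be measuring. Sludge heterotrophs could survive plating by living on by-products or gellan impurities. However, three rounds of colony picking make substantial carryover unlikely, and flat methane-free controls exclude appreciable growth on medium organics. A cross-feeder could still add some turbidity, but it would depend on the methanotroph's leftovers and would hardly explain a fivefold rise. To overturn the result, I would need a second methanotroph that both survived purification and thrived in these harsh conditions. That seems unlikely, and microscopy and 16S sequencing of the final culture would check it.

I also wonder what kind of tolerance this tests. With a pKa near 9.25, 143 mM ammonium at pH 4 gives only roughly 1 µM free ammonia, the form that competes at methane monooxygenase. That limits extrapolation to neutral pH, although the acid and ionic stresses are real.

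Since the uninoculated vials argue against leakage and growth requires methane, I would conclude that the strain grows on methane as its carbon and energy source at pH 4 with 143 mM ammonium. It is acid tolerant and ammonium tolerant under these conditions. Finding its optimum or upper limit would take pH and ammonium series.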